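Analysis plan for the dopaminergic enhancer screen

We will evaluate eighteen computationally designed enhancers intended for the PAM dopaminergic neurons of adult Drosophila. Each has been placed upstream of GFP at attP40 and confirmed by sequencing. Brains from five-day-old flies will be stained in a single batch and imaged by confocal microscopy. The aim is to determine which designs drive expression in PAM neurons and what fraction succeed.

Lost or altered PAM neurons could make a functional enhancer appear silent, regardless of insert verification, landing site or positive sister lines. We will therefore co-stain about ten brains per line for tyrosine hydroxylase and compare the entire PAM cluster with controls.

Lines with GFP in marked PAM cells will count as active. "No detectable activity" will require a normal marker pattern. Lines lacking both signals there will be reported as inconclusive, and restained if other dopaminergic clusters are also blank. The success rate will be active lines divided by all eighteen.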